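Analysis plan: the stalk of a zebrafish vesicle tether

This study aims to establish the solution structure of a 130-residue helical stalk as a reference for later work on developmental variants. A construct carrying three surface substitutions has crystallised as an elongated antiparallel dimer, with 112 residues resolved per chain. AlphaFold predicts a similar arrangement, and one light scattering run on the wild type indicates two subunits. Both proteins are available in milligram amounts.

Our conclusion will rest chiefly on the length and thickness of the wild type in solution. Existing evidence cannot exclude a compact dimer of hairpins, because its mass would be identical and both prediction and crystallisation can select a competing packing.

1. We will determine the masses of both proteins across a tenfold concentration series to detect any change in assembly caused by the substitutions.

2. We will acquire size-exclusion-coupled small-angle X-ray scattering data at a loading where one species predominates.

3. Length will be taken as the maximum dimension of the distance distribution, P(r). At 1.5 Å per residue, a continuous stalk should reach roughly 195 Å if the unresolved residues are also helical. About half that will suggest folding back.

4. The cross-sectional radius will come from ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q = 4π sin(θ)/λ, fitted over the linear range with qRc below about 1.3. We will read 8–9 Å as two helices and 10–14 Å as four. These empirical ranges will not be applied to mixtures or globular particles.

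5. Every candidate, with missing residues restored, will be fitted to the full curve. We will look for χ² around 1–2 and patternless residuals, and require matching mass, length and thickness.

6. If the particle is short and thick, we will build and fit a hairpin model. Should an extended antiparallel tetramer structure be available, we will cut it at its midpoint and connect adjacent helix ends with short loops, retaining the hydrophobic core.

7. Replicate molecular dynamics runs will test whether the model is more stable than controls shifted in register by one to eight residues.

Precedent for such misleading agreement is thin, so neither outcome is assumed. Any compact fold will be reported as a scattering-supported model, with register and orientation left to crosslinking or mutagenesis.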